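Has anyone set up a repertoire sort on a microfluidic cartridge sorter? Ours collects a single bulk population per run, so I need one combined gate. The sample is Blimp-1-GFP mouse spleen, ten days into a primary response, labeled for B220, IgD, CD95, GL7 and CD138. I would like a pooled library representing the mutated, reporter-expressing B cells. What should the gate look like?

Draw an L-shaped region on GL7 versus GFP that includes bright cells with little or no GL7, along with all GL7-positive reporter cells. Use B220-positive, IgD-low, CD95-positive cells as the parent, excluding conventional B220-intermediate, CD138-positive plasma cells.

Whatever the sorter, a GL7-high box misses mutated cells, apparently because GL7 falls as Blimp-1 climbs. A box around everything green instead adds the GL7-negative dim corner, which would contaminate your pool with mostly germline sequences. That corner is only lightly characterized, so sequence a separately sorted aliquot to confirm.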